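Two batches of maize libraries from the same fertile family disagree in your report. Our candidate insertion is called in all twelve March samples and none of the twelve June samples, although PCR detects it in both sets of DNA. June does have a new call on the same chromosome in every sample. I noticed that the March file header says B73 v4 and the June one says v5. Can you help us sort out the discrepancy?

Most likely both batches found the same insertion, and it has different coordinates because they were aligned to different assemblies. Positions can shift by megabases between B73 v4 and v5, so comparing by position would make one call vanish and another appear in every sample. Your PCR fits that, though I can't confirm it without the files.

1. Put the two calls on one assembly. Take about 500 bp of v4 sequence around the March site and BLAST it against v5 at MaizeGDB. If it lands on the June call, you have your answer. Allow a few bases of difference, since callers may report either side of the target site duplication (9 bp for Mu).

2. Check the junction reads from one sample per batch. The same insertion will have the same genomic flank and element orientation. This also settles things if the BLAST result is ambiguous.

3. If they match, rerun the March reads against v5 with the June settings and regenerate the comparison. Lifting coordinates over with CrossMap and a v4 to v5 chain file is quicker, but can drop sites in rearranged or repetitive regions. Other candidates will have been affected too, so redo the whole list.

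4. If they don't match, inspect the June alignments at the candidate's true v5 position. Junction reads with low mapping quality suggest a flank that is repeated in v5, while good reads without a call point to changed filters. If there are none, search the raw June reads for the March junction in both orientations. Finding it implicates mapping, whereas its absence points to library preparation or depth.

Gene identifiers also changed, from Zm00001d in v4 to Zm00001eb in v5, so use MaizeGDB's cross-reference before matching by name. Keep the candidate, and hold off on resequencing. Once reconciled, the report should list the insertion once, with the assembly version beside its position.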